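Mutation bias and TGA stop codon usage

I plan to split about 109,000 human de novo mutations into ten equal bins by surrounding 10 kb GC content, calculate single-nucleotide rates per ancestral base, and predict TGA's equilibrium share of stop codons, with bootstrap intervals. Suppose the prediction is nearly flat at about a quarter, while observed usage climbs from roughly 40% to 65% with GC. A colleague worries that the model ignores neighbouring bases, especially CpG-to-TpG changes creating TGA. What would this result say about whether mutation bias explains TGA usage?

If mutation alone set stop codon usage, observed frequencies should sit near the mutational equilibrium and follow it across GC bins. The relevant changes are those that turn one stop into another. TAA exchanges with TGA and with TAG by single A-to-G or G-to-A steps, while TGA and TAG are two steps apart. With G-to-A changes roughly twice as frequent per base as the reverse, the equilibrium is about half TAA and a quarter each of TGA and TAG, matching your prediction.

Could CpG hypermutability close the gap? It raises rates roughly tenfold, so it would matter if it touched those exchanges. However, no stop codon contains a C, and the G in TGA or TAG always follows T or A, so none of their bases can belong to a CpG, whatever the flanking sequence. The change your colleague has in mind, CGA to TGA, turns an arginine codon into a premature stop. Such mutations are usually removed by selection, and they do not switch the identity of a gene's existing stop.

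Other neighbouring-base effects are much milder. Raising TGA from 25% to 65% means increasing its odds between fivefold and sixfold, and explaining the trend would require that boost to be nearly three times as strong in GC-rich regions as in GC-poor ones. Ordinary context effects are not a plausible source of that, particularly as the neighbours within each codon are identical in every bin.

With bootstrap intervals well clear of the observed values, the result would show that mutation bias explains neither TGA's abundance nor its rise with GC. TGA exceeds the prediction by about 15 percentage points in GC-poor regions and 40 in GC-rich ones. That points to a bias in which variants become fixed, such as GC-biased gene conversion or selection, and the CpG omission does not alter the conclusion.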